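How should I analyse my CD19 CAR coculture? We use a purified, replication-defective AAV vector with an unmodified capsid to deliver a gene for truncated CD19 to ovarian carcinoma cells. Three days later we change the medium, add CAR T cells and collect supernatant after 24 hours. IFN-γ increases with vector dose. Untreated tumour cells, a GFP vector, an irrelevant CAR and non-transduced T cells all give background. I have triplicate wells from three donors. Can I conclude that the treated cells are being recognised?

Go ahead with an ordinary dose-response analysis, and interpret it as recognition of the treated tumour cells.

That reading becomes doubtful when a CAR's antigen also sits on virus particles, as with a viral envelope protein. Free virions can then stimulate T cells directly, and one has to test them without targets. Your vector has a plain protein capsid and carries CD19 only as a gene. The protein appears once a cell expresses it, so the particles offer your CAR nothing to bind and you do not need vector-only wells.

1. Convert the readings to concentrations using each plate's standard curve, allowing for dilution. Dilute and repeat any samples above the top standard.

2. Average the triplicates for each donor and condition. They are technical replicates, so your number of biological replicates is three.

3. Plot IFN-γ against vector dose, showing each donor separately. Donors often differ in total output, so look for a consistent direction.

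4. Show the controls on the same axes. The GFP vector addresses effects of vector exposure, while the irrelevant CAR and non-transduced cells show that the response requires the CD19 receptor.

5. Compare the CD19 and GFP vectors at matching doses within each donor, and report the size and spread of those differences. Keep that pairing in any statistical test.

6. If you want to relate the response to expression, stain unpermeabilised cells from parallel wells for CD19 on the coculture day. This tells you how many cells become targets at each dose.

You can then write that vector treatment made the carcinoma cells recognisable to CD19 CAR T cells in a dose-dependent manner. IFN-γ reports activation, so add a standard cytotoxicity assay if you also intend to say that the cells are killed.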